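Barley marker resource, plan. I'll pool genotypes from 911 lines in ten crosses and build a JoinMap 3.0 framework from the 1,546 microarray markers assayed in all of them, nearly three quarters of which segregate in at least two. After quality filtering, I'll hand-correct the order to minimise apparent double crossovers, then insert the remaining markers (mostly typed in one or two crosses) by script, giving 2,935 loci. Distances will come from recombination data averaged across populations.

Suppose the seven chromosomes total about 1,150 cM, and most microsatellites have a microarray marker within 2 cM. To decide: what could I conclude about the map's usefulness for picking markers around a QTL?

A consensus map joins crosses through shared markers, and this framework is well connected, with over 1,100 segregating in at least two. Could pooling force a misleading order? Barley crosses are largely collinear, and differing recombination rates change distances without changing true order. Errors should mostly be swaps among close neighbours, especially inserted markers, over a few cM, whereas a typical QTL interval spans roughly 10–20 cM. That would rarely change which markers I pick.

The map would therefore be well suited to choosing markers around a QTL. It averages one locus per 0.4 cM, and most microsatellites have a microarray marker within 2 cM, so I can move between marker types and select several flanking candidates polymorphic in my cross.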